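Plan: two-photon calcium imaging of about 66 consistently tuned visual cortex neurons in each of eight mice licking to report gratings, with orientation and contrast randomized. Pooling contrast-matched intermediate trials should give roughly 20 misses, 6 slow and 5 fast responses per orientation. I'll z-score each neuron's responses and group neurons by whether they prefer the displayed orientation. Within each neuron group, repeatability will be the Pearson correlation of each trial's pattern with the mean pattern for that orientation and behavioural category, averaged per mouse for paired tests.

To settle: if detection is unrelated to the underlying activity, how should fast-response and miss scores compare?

Let's follow one trial through to its score. We z-score each neuron, which rescales its responses but keeps the trial's noise. We then group by preference, which treats all behavioural categories alike provided we define preference independently of behaviour. Next our trial goes to two places: it is the pattern being tested, and it is also an ingredient of the mean we test it against. We are partly correlating its noise with itself.

How much does that matter? With n independent trials of pure noise, the correlation between one trial and their mean is roughly one over the square root of n. Five fast trials give us about 0.45, six slow trials about 0.41, and twenty misses about 0.22. Averaging within mice leaves this bias intact, and because every mouse has a similar imbalance, a paired test could easily find it significant.

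Would real tuning swamp it? If separate trials share a correlation of ρ, our score is roughly the square root of ρ + (1 − ρ)/n. At ρ = 0.2, we get about 0.60 for fast responses and 0.49 for misses. The gap becomes negligible only with very reliable patterns, which we shouldn't expect at intermediate contrast within a preference group.

So fast responses should score higher than misses even when detection is unrelated to activity, by up to roughly twofold, with slow responses close to fast. We should exclude each trial from its template and subsample to equal counts, since leaving one out alone favours the better-estimated miss template. Alternatively, we can average correlations between distinct trial pairs. Shuffling behavioural labels within orientation and contrast, with counts preserved, then gives us the proper null.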